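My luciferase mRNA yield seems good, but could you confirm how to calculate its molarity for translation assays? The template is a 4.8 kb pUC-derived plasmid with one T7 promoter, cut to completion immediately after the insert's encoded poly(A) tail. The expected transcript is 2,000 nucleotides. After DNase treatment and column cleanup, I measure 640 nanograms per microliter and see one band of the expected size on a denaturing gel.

A run-off band forms when polymerases start at one promoter and travel to the same cut end. Absorbance measures the total RNA they make, so converting it to molarity with one length works when the molecules share that length.

That assumption can fail when transcription continues through a pUC replication origin. Roughly half the polymerases may stop there, leaving shorter molecules, and the remedy is to keep the origin outside the transcribed region. Your cut comes immediately after the insert's tail, so the polymerase leaves the DNA before entering the backbone. An origin elsewhere on the molecule has no effect, and your gel agrees with that expectation.

Use the ordinary conversion. At about 320 grams per mole per nucleotide, a 2,000-nucleotide RNA has a molar mass near 640,000 grams per mole. Your concentration is 0.64 grams per liter, and dividing by the molar mass gives about 1.0 micromolar, or 1 picomole per microliter. Dilute from that value for your assays and keep using the same template.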